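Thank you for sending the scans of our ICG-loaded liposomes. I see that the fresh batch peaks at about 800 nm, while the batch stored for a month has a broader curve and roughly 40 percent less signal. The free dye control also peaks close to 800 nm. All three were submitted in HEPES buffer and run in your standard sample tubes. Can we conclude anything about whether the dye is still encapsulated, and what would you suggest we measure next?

These scans can't establish encapsulation. Lipid-associated ICG peaks near 800 nm, but free ICG in HEPES should be near 780 nm. If our tubes are PTFE, free dye may be sticking and aggregating on the wall, which can mimic that shift. The stored batch's weaker, broader signal could reflect aggregation, degradation or leakage.

I'd measure these next:

- Record cuvette absorbance from 600 to 950 nm for all three. A control peak at 780 nm implicates our tubing or scanner. We'd then rescan it beside copper and nickel sulfate. An ICG ring in cross-section, beside filled sulfate discs with correct spectra, points to wall binding.
- Separate both batches on Sephadex G-25 columns and quantify ICG in the liposome fraction against the amount loaded. This tests retention directly. Run free dye too, since it can stick or aggregate.
- Dissolve equal aliquots in methanol. Matching absorbance argues against degradation.
- Check size by dynamic light scattering for fusion or clumping.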